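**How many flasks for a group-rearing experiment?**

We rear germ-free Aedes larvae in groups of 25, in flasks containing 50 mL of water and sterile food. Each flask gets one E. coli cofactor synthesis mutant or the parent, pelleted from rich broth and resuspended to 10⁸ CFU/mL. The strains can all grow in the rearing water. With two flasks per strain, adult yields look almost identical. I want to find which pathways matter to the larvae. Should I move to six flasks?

**Best answer:** Spend the extra flasks on a starting density of about 10³ CFU/mL, for every strain. At present you give each group a large meal of bacteria raised in rich broth. That probably covers for missing pathways, and even a mutant that would cost you a third or more of your adults can match the parent. Replication cannot recover a difference that the setup has removed.

Wash the cells and dilute them serially to 10⁵ CFU/mL. The volume needed is the desired density multiplied by flask volume, divided by suspension density, so include 0.5 mL in your 50 mL. Verify by plating and feed all flasks equally. This advice comes from little evidence, gathered in individual wells, so first check that the parent supports your groups at this dose, and raise it only as far as needed.

Follow CFU in the water and in washed larvae through the fourth instar. Mutants that reach normal numbers but yield fewer adults are your candidates for complementation. Test them for rescue at 10⁸ CFU/mL. Analyze adulthood with a binomial mixed model, including random effects for flask and independent experiment.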